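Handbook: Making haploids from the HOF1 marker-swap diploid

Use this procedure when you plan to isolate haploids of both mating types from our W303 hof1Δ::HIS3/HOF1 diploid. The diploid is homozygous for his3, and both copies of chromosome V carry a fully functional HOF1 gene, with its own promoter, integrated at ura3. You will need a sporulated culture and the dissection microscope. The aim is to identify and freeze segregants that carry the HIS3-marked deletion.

1. Check which spores will lack Hof1. W303 spores with no HOF1 gene can all die on YPD at 25 °C, and are dissected onto supplemented synthetic glucose medium, where most grow. Here every spore inherits a working copy on chromosome V, so that problem does not arise.

2. Dissect about ten tetrads onto YPD. Ordinary rich medium is suitable because even the spores with the marked deletion make Hof1.

3. Incubate at 30 °C for two to three days. The heat sensitivity of the deletion is also covered by the integrated gene, so expect four similar colonies from most tetrads.

4. Replica-plate onto medium lacking histidine and onto mating-type testers. Two colonies in each complete tetrad should grow without histidine, which identifies the deletion and confirms normal segregation.

5. Confirm the deletion and the integrated copy by PCR, using primers specific to each locus, since a primer pair inside HOF1 cannot tell the two sites apart.

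6. Grow one confirmed segregant of each mating type in YPD and freeze it as usual.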